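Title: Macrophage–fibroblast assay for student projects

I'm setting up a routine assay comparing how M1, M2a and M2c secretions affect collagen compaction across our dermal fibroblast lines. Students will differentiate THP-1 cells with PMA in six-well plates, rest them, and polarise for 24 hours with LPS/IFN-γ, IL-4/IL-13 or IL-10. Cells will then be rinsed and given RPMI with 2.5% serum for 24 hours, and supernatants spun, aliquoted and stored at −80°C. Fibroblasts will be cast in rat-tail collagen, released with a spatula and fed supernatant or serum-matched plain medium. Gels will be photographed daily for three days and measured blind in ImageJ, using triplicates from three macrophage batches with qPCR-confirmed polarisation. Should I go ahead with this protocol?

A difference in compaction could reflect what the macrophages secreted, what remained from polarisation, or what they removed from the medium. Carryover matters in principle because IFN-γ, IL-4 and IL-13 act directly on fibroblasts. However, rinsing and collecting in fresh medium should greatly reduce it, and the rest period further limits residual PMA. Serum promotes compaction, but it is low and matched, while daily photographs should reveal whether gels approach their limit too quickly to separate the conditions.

A single day's conditioning at ordinary densities is also unlikely to exhaust the medium.

That leaves the secretions themselves. Are the factors that distinguish the subsets still being released when collection begins? LPS triggers TNF-α and IL-1β within hours, and output then subsides, especially once the stimulus is gone. The rinse at 24 hours therefore discards that burst along with the polarising agents. Medium from 24 to 48 hours could be dominated by factors that all three subsets share. Students might then see similar compaction throughout and conclude that polarisation makes no difference. The qPCR would not warn them, because it shows that the cells responded without showing what reached the gels.

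The protocol should not be handed out with late medium alone. Save the 0–24 hour medium too, and compare both collections on gels across the three batches, all at 2.5% serum. Because early medium contains the agents, pair each subset with its agents incubated for 24 hours without cells. Late medium should become the routine material only if it preserves the subset differences that early medium shows beyond those controls.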